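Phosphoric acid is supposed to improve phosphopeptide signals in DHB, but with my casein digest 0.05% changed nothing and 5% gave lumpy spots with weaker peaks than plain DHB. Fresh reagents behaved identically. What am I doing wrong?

You have probably bracketed the useful concentration. The usual amount is about 1% phosphoric acid, so 0.05% is too little to help much, while 5% leaves enough involatile acid to spoil crystallization.

Make DHB at 20 mg/mL in 50% acetonitrile with 1% phosphoric acid, roughly 12 µL of 85% stock per mL. Mix 0.5 µL with an equal volume containing about 1 pmol of digest on a steel target and let it air dry. Spot 0, 0.5, 1 and 2% acid side by side, aim at the needles around the rim, and adjust the laser for each.

Compare phosphopeptide intensities with those of the unmodified peptides. For tryptic bovine beta-casein in positive mode, watch m/z 2061.8 and 3122.3. The latter carries four phosphates and usually has more to gain.

If the whole series crystallizes badly or shows strong sodium adducts, desalt on a C18 tip, washing sparingly to retain hydrophilic phosphopeptides, and elute directly with the matrix. If the spots look good but 3122 is missing, try linear mode, which is more forgiving of phosphate loss. Should unmodified peptides still dominate, enrich with titanium dioxide first.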